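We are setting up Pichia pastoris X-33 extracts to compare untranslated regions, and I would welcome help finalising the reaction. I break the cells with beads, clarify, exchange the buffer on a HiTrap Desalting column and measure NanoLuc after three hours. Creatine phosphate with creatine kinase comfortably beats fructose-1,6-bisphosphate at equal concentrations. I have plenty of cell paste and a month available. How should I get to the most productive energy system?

Spend the first week on lysate that never touches the HiTrap. Your present ranking applies to desalted material, which has probably lost small molecules that glycolysis uses. That handicaps fructose-1,6-bisphosphate (FBP) while sparing the self-sufficient creatine system. With crude Pichia lysate, FBP can move ahead by something like a factor of two.

1. Take up washed paste, at 1 mL per gram, in 30 mM HEPES (pH 7.4) containing 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Begin with two 15-second bursts using 0.5 mm zirconia beads, keeping everything cold. Centrifuge at 1,500 g for five minutes, followed by 8,000 g for ten.

2. Reserve most of the supernatant as it is and desalt the remainder. Assay each with both energy sources, using 20 mM substrate and 35% lysate. Stick to NanoLuc and include reactions without template. This is the comparison that matters most, and topping up your old extract with NAD and phosphate is unlikely to replace it.

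3. Find out whether crude lysate wants any supplements. Set up triplicates of the eight possible combinations of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate, including none. You may well omit all three, and NAD can be actively harmful.

4. Run a central composite design covering FBP, magnesium, buffer, nucleotides and potassium. Fit squared terms and pairwise interactions, since the best FBP dose shifts with other ingredients. A reasonable first recipe is 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. Put equal effort into the creatine system.

5. Inspect lack of fit and predicted R², then verify the recipes with newly made lysates.

The twofold figure rests on little evidence and could shrink against well-tuned creatine phosphate, so let your confirmation runs decide. Even a draw favours crude lysate with FBP, because it saves the column and the kinase. Keep creatine phosphate for any assay that must use desalted extract.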